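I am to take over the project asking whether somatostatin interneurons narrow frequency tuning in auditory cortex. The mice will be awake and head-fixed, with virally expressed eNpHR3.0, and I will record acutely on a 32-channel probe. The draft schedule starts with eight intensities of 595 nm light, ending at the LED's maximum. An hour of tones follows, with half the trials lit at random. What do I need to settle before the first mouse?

The maximum-power pulses come before every control trial. Silencing interneurons hard with halorhodopsin can wipe out sound responses in this preparation and leave persistent bursting. Both my tuning curves could then describe altered cortex, however well I randomize.

Only one lab's unquantified observation supports this, and findings vary between labs, so I need my own evidence. I will record silence and reference tones before the LED ever comes on.

For each mouse, I will then creep up from dim, brief pulses without sound and stop once spontaneous firing clearly rises. Around 1–3 mW/mm² at the surface may do, but the spikes decide, because irradiance is not a measure of suppression. I will accept a 25–100% rise without treating it as proof of safety.

Light will run from 500 ms before each tone to 300 ms after its end, and I will subtract firing over the 200 ms before the tone.

After calibration and again at the finish, I will compare unlit rates, bursts and tone responses with my opening recording. A persistent shift means I discard the later data and try lower power in an unexposed mouse.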